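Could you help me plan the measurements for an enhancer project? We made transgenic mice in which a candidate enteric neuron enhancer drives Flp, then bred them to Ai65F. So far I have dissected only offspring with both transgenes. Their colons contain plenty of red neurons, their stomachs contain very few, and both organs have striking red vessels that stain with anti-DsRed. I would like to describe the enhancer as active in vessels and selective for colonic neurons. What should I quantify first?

Start with stomach and colon from Ai65F-only littermates, keeping reporter dosage, staining and exposure identical. This reporter can make genuine tdTomato in gut, bladder and tracheal vessels without Flp, so yours are probably background despite the antibody result. That pattern is not widely documented, so let these controls decide. Credit the enhancer with present or past activity only where labeling needs Flp. Before claiming regional selectivity, probe red and dark neurons in both organs for Flp transcript, because one cross can capture expressing cells well in one tissue and miss most elsewhere.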